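# Damping rarity weights for species known from few localities

## Specks on rarity maps

Rarity-weighted richness usually sums 1/A over the species in each cell, where A is range area. When many ranges are just buffers around single localities, as in global ant maps, expect those species to dominate and produce many small, isolated centers. This expectation and the constant below rest on practical experience with how maps look, without validation against true ranges.

The formula concentrates large weights in a few cells. In each cell it occupies, a species with one 30-km buffer (2,827 km²) counts 35 times as much as one covering 100,000 km².

The specks may reflect collecting sites for species that really range more widely, but this has not been shown. Some could be real concentrations of narrow endemics, which damping could hide.

## Adding a constant to range area

To reduce specks, weight each species by **1/(A + c)**. Start with **c = 60,000 km²**, the area of a circle of radius 138 km. The ratio above then falls to 2.5, whereas flooring A at two buffer areas leaves it at 18.

Sum the weights in each cell, project the map to equal area and define centers, for example as the top 10% of land area. Expect some specks to fade while important small centers persist. Ranges far below c receive nearly equal weights, so too large a constant pushes the map toward plain richness.

## Sampling effects after damping

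Damping is a partial remedy. One workable way to estimate the remaining bias is a spatially cross-validated random forest predicting log rarity from sampling density, climate, elevation, biogeographic realm and vertebrate rarity. Predict with density set everywhere to its maximum. For global ants, expect about a third of the damped center area to fall out of the top 10% under this modeled scenario.

## Choosing c for your map

The starting value comes from global ant mapping on a roughly 20-km grid, with about a third of species drawn as 30-km buffers. Its suitability for other taxa, regional maps or other buffer sizes is not established.

Map centers at, say, c = 0, 15,000, 60,000 and 120,000 km², overlaying record density and known endemic areas. If undamped specks are few, keep 1/A. If well-surveyed surroundings lack those species, use little or no damping. If specks mark collecting sites amid unsampled land, choose a c that fades them but keeps known centers.

If you cannot run this check, use 60,000 km² for a global map with many single-locality species.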